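A weak response to the drug 4-phenylbutyrate might suggest that it barely affects how cells package proteins for export. Yet the usual test-tube assay is full of acetate, which fits the same pocket on the packaging machinery and possibly crowds the drug out.

Microbiologists can be similarly misled. Bacillus cultures held at acidic pH with concentrated MES buffer can make little surfactin, a natural detergent, and acidity gets the blame. The culprit is possibly MES or a contaminant, since another buffer does better at the same starting pH. In each case, something treated as scenery may be shaping the result.

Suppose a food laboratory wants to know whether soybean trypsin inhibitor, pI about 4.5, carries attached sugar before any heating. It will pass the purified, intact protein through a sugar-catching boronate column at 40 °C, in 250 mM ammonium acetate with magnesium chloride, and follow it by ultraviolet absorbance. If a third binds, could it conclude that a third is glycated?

Again the answer would rest on one concentrated background mixture, whose slight chemical effects are multiplied by sheer numbers. The salts correspond to the two buffers, and column binding to packaging or production. But those readings fall, whereas experience with another acidic protein, a fungal xylanase, points upward. There, these salts make sugar-free molecules stick, perhaps by damping electrical repulsion. The soybean figure could therefore exaggerate glycation, though that needs testing.

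The remedy here is dilution rather than a different buffer. Omit magnesium and start at 100 mM ammonium acetate, pH 8.6. Using unheated and deliberately glycated samples, reduce the salt to minimise unheated binding as far as repeatability permits. Release the protein with about 400 mM sorbitol, checking that more adds nothing. Then examine both fractions by mass spectrometry: molecules heavier by 162 daltons per glucose should dominate the bound fraction and be scarce in the other.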